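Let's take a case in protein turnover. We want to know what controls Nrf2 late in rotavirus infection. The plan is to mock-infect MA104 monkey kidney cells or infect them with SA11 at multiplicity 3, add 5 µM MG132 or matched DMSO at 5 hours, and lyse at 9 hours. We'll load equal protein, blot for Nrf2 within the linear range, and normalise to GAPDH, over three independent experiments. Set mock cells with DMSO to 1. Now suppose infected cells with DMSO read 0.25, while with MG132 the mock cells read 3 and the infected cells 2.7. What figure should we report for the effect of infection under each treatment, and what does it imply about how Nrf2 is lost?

We should report that infection lowers Nrf2 by 75% with DMSO and by only 10% with MG132. This implies that the late loss of Nrf2 depends largely on proteasomal degradation.

Each infected sample has to be compared with the mock sample given the same treatment. With DMSO, the ratio is 0.25/1, or 0.25. With MG132, it is 2.7/3, or 0.90. Comparing 2.7 with the untreated mock would confuse the effect of infection with that of the drug, which raises Nrf2 even in healthy cells because the protein normally turns over rapidly. Put another way, MG132 raises Nrf2 threefold in mock cells and nearly elevenfold in infected cells. We should calculate these ratios within each experiment and give their spread, since the remaining 10% may well be within blotting variation.

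We might wonder whether MG132 is simply poisoning the cells. To explain this result, it would have to cause substantial damage within four hours and do so in a way that brought the two groups together. However, 5 µM for four hours is a modest exposure, and appreciable death from proteasome inhibition generally takes considerably longer. Both groups receive the same dose, we load equal protein, and Nrf2 rises relative to GAPDH, just as expected when its degradation is blocked. Toxicity is not a credible explanation for this rescue. Adding the drug at 5 hours also allows entry and early viral replication to proceed undisturbed.

If infection mainly shut off Nrf2 synthesis, blocking degradation would leave infected cells well short of the mock level, because they would have little new protein to accumulate. Instead they almost catch up. We conclude that infected cells continue to make Nrf2 and lose it mainly through the proteasome.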